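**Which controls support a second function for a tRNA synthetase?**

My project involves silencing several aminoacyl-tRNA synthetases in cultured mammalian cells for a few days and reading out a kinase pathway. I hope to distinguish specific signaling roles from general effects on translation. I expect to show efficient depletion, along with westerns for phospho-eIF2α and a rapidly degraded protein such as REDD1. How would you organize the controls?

Measure protein synthesis directly for every knockdown, at the time its phenotype appears. Your westerns can look normal through a severe defect. After three days of glutaminyl-tRNA synthetase silencing, U2OS cells make protein at around 30% of the usual rate, yet phospho-eIF2α does not climb and REDD1 does not decline. Silencing the leucyl enzyme just as deeply leaves synthesis intact, so depletion efficiency won't sort your targets either. I wouldn't assume the blots fail for every enzyme and line, but they could for yours.

1. Set up each knockdown, a non-targeting siRNA control and a background well. Give the background well 100 µM cycloheximide 30 minutes before labeling.

2. Add [³⁵S]methionine/cysteine for two hours, keeping the cells fully supplied with nutrients and serum. Precipitate with acid and count the incorporated label.

3. Normalize to protein or cell number, subtract the background, and express each result as a fraction of the non-targeting value.

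4. For targets that reduce synthesis, find out whether a general block of similar strength and length gives your phenotype. A practical option is a cycloheximide titration lasting the whole knockdown period, with daily changes of drug and medium, backed up by lactimidomycin. To help choose doses, expect 10 µM for three days to reduce protein accumulation by about 85%, which is only a rough stand-in for synthesis rate.

5. Show both phosphorylated and total kinase in that comparison. Long cycloheximide treatment depletes total S6 kinase while increasing the share that is phosphorylated. Losing the glutaminyl enzyme reduces phosphorylation without altering the total. So a big translation defect can coexist with a signaling effect that general inhibition does not reproduce.

Label all your targets first, then run the inhibitor arm for just those whose synthesis falls, before assigning any of them a second function.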